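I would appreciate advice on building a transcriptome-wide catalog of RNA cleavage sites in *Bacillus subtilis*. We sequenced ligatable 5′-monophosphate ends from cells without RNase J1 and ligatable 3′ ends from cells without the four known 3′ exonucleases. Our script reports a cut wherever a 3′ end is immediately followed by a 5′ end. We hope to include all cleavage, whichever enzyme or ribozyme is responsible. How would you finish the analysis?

Your requirement that two ligatable ends touch will exclude cuts that leave a 5′-hydroxyl, including those made by EndoA and glmS. Without RNase J1, these products lose two nucleotides to an activity nobody has identified, which leaves them with a monophosphate. They appear at the third nucleotide after the cut, with little or no signal at the first.

Keep your current pairs, and add a second search.

1. Retain unpaired 5′ peaks. Treat the bond 2 nt upstream of each cluster's first peak as a candidate, since successive trimming can add later peaks.
2. Prepare an end-enriched library by cDNA circularization to see original 5′ ends whatever their chemistry.
3. Remake the 3′ library after dephosphorylation, because 3′ or cyclic phosphates block ligation of the upstream fragments.
4. Flag a trimmed hydroxyl site when these newly recovered ends meet and the monophosphate peak sits 2 nt beyond the junction.

Use glmS as your positive control. For sources other than glmS and EndoA, the shift is an inference, so verify that deleting the suspected nuclease removes both the original and displaced ends.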